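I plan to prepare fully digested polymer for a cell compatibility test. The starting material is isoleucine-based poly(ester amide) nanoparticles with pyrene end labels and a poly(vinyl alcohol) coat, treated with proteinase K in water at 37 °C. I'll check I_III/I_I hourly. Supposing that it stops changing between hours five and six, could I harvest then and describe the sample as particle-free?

You would be taking a pause in a reporter as the end of the process behind it. An indirect signal also goes flat when it is about to reverse, however much material is left. Your pyrene may well be at such a turning point, so the cells would receive surviving particles, and you would attribute their effects to soluble products.

In this system, degradation raises the ratio from a water-like 0.61 to 0.67–0.69, after which it can drop partway, possibly as fragments clump. At the top, the light-scattering count rate is still roughly a third of its starting value.

Track the increase from the intact reading, and use the peak time only to compare rates. Continue digesting beyond it, without mistaking the decline for recovery. Choose the harvest by following the scattering count rate at fixed detector settings against a particle-free blank, and confirm chain cleavage by mass spectrometry.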